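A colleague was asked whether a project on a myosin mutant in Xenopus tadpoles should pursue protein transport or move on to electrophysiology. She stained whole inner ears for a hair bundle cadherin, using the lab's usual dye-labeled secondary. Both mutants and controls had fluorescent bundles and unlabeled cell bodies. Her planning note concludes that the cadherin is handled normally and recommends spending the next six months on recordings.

A protein that piles up at its destination can be so sparse on the way there that a dye-labeled secondary misses it in every genotype. Because impaired transport may still stock the bundles, these images fit both normal handling and a severely depleted cell-body pool. The unlabeled control cell bodies mean that the recommendation is premature.

Before the project changes direction, she should repeat the stain with amplification. Reasonable starting conditions are biotinylated secondary at 1:250 overnight in the cold, preformed avidin-biotin-peroxidase complex for 25 minutes, and fluorescent tyramide at 1:50 for 20 minutes, each followed by washes. She should optimize on controls until cytoplasmic labeling is distinct but has not reached its ceiling, then develop all ears alike and image through entire cells. Cadherin-depleted animals and ears without primary are needed to establish specificity.

The existing method remains the better one for bundles. A reproducible cell-body difference, stated in relative terms, would justify continuing the transport work. Success with this cadherin is not assured, and if control cell bodies stay blank, the question remains open.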